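How much does agreement prove? Geneticists testing for weak gene flow, with one sequence per species, can get the same verdict from several trios of species and lose it when all species are included. Poorly estimated population sizes may be partly responsible.

Immunologists meet something similar. Stored rabbit sera can give much the same antibody potency on retesting, while new rabbits given the identical vaccine give a different value, for unknown reasons. In both fields, the reassuring repeats leave something influential untouched.

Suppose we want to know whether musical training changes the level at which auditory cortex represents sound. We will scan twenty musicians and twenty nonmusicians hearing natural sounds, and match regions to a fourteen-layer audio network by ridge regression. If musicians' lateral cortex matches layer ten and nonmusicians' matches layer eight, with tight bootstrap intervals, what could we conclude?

Our bootstrap samples resemble the trios and the retested sera, since they all inherit one choice, here the metric. Regression reweights units and can ignore features that the brain lacks. Representational similarity analysis (RSA) counts those features against a layer. So the intervals overstate our certainty about eight and ten, and we might credit training with a shift that only regression sees.

The immunologist needs a concurrent group of animals, but fresh listeners won't rescue us. Best layers can replicate almost perfectly across people and still move substantially between metrics. Assign layers with both. Correlate relative depths between halves of the listeners within each metric, then between metrics. Much lower agreement in the second comparison indicates metric dependence. Test the group difference under each, and claim only what both support, which may be an ordering with no layer numbers.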